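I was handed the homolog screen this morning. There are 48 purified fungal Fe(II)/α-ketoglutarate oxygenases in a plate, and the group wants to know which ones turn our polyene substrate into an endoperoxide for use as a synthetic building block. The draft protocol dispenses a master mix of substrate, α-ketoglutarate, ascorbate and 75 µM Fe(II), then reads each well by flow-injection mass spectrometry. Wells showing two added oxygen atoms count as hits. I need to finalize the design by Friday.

What would a hit actually contain? Each well would have far more iron than protein, and loose Fe(II) can open a peroxide and rearrange it. Flow injection cannot separate the resulting isomer from the compound we want. I could scale up a good enzyme, isolate the isomer and wrongly cross that enzyme off.

So the iron comes out of the master mix. I will confirm that the proteins never saw chelators and depend on the metal they brought through purification. A duplicate plate gets 100 µM FeSO₄ for comparison. Both get an acid-free quench, and hits go through an LC column so that I can see whether iron swaps one peak for another at +31.990 Da.

A silent well might just hold protein that lacks metal. I will load those proteins with iron, desalt and retest before rejecting them.

I have little direct evidence of how common this rearrangement is, so I will challenge an isolated product with Fe(II) and ascorbate alone. Wherever the two plates give the same products, ordinary supplementation can stay.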